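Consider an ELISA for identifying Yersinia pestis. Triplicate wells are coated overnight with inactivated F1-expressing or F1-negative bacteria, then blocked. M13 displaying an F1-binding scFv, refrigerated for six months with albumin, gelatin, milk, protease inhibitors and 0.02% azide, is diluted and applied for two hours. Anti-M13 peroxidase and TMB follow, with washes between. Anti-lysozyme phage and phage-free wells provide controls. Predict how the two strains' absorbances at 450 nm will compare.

In a phage ELISA, the displayed scFv anchors the particle to its antigen, and anti-M13 peroxidase binds the coat. Each particle has roughly 2,700 copies of the major coat protein, so one binding event recruits many enzyme molecules. These oxidise TMB, which is read at 450 nm after an acid stop. Phage that finds no F1 is washed away.

Six months of storage raises the question of whether the scFv is still folded and attached, since a particle that has lost it cannot bind. However, M13 is very stable in the refrigerator, cold and inhibitors slow proteolysis, the carrier proteins limit adsorption and compete for proteases, and azide prevents microbial growth. Nearly all binding activity would have to disappear to erase such an amplified signal against an abundant antigen, which is unlikely under these conditions. A partial loss would only lower the positive reading somewhat. The azide is diluted and washed out before peroxidase is added.

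The F1-expressing wells should therefore give a much higher absorbance, roughly several times background or more, depending on phage dilution and development time. The F1-negative wells should stay close to the anti-lysozyme and phage-free controls, clearly distinguishing the two strains.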